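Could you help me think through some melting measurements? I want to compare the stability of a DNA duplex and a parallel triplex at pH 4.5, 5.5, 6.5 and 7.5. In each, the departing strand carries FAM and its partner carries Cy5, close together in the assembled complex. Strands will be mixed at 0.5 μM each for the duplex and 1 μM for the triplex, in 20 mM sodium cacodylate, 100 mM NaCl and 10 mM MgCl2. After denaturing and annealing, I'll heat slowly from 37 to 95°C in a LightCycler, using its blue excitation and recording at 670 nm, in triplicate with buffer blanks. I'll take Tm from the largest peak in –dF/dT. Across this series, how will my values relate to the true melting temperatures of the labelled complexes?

Your 670 nm signal depends on FAM exciting Cy5, but FAM, with a pKa near 6.4, dims sharply in acid. Uniform dimming would not move a peak. However, at pH 5.5 and especially 4.5, the melting signal may be small enough for temperature-dependent dye fluorescence to distort or dominate the derivative, and buffer blanks cannot correct that. Separately, a cytosine-containing parallel triplex may melt below your 37°C start at pH 7.5.

Expect reasonably accurate values at pH 6.5 and 7.5 wherever the transition lies within your ramp, but unreliable or missing ones in acid, with no fixed offset. Use a pH-insensitive donor, such as Alexa Fluor 488, and start colder.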